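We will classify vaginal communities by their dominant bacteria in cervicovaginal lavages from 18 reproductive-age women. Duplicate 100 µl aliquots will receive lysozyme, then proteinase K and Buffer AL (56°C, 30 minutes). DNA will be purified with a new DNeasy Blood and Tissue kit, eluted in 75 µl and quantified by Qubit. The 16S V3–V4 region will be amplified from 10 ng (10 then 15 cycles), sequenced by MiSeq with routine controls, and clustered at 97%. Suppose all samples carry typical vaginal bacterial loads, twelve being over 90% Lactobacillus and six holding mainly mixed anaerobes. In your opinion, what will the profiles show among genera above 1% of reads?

Amplicon sequencing reports each organism's approximate share of the 16S templates entering the PCR. Kits and PCR reagents contribute a small, fairly fixed amount of bacterial DNA, so whether that background matters depends on how much sample DNA competes with it.

Vaginal lavage is rich in bacteria. At typical loads, 100 µl holds roughly a million to a hundred million 16S copies, against perhaps hundreds to a few thousand introduced by reagents. Much of the extracted DNA will be human, but even if only 1% of the 10 ng input were bacterial, it would represent tens of thousands of genomes. Reagent DNA should therefore make up a fraction of a percent at most, divided among several genera. It will not put a genus above 1% or change which one dominates.

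The profiles should show the women's actual communities. Twelve will be overwhelmingly Lactobacillus, at around 90% of reads or more, with few other genera above the threshold. The other six will be more diverse, typically containing mixtures of Gardnerella, Prevotella, Fannyhessea (Atopobium), Megasphaera, Sneathia and Dialister, with Lactobacillus reduced or nearly absent. Duplicate aliquots should agree closely, apart from genera sitting right at the cutoff. V3–V4 clustered at 97% gives adequate resolution for this genus-level classification, and the two groups should separate clearly.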